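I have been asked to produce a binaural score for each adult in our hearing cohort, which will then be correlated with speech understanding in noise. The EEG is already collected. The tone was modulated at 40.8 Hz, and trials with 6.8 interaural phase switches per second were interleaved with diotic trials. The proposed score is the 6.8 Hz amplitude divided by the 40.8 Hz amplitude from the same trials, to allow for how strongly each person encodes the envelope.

The denominator needs thought first. Six times 6.8 is 40.8, so it includes the sixth harmonic of the very response in my numerator. With envelope amplitude A, harmonic amplitude H and relative phase φ, I would be dividing by sqrt(A² + H² + 2AH cos φ).

I might have guessed that switching shrinks this peak, as isolated phase changes do. With periodic switching, I should expect modest inflation instead. That would lower scores by differing amounts and could distort the correlation with speech.

So I will take the denominator from the diotic trials, using epochs of whole switching cycles and averaging complex spectra before taking magnitudes.

I will also compare the switching trials' peaks at 34 and 47.6 Hz with the between-condition difference at 40.8 Hz. Similar sizes would make overlap plausible, though unproven. I cannot subtract those magnitudes, because phase matters. Exclusions will rest on nonharmonic noise and artifact counts.

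For follow-up visits, I will propose 81.6 Hz modulation, where the harmonics have faded and the envelope response is a safer quality check.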